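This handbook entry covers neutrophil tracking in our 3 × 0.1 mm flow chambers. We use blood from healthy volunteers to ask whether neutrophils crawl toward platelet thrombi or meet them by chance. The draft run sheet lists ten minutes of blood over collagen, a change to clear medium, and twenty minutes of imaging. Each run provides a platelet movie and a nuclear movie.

The change to clear medium must go, because neutrophils slow down and stop favoring upstream once blood is removed. Existing thrombi alone do not sustain the response.

1. Coat with 0.2 mg/mL fibrillar collagen, because it supports large thrombi.
2. Stain hirudinated blood with 1 µM DiOC6 and 2 µg/mL Hoechst so that you can image within it. Use it within three hours.
3. Load 0.9 mL plus dead volume and pump at 30 µL/min. This provides 100 s⁻¹ for the whole run, whereas at 300 to 500 s⁻¹ cells mostly roll downstream.
4. Record from minute ten to minute thirty without touching the pump or changing the fluid. This matters most, probably because thrombi release attractant as they grow.
5. Outline thrombi at successive times, since their edges advance, and separate crawling from rolling.
6. Check each donor for upstream steps and for closer approach to thrombi than matched random tracks, since speed alone cannot show attraction.
7. Reserve washout for a separate negative control. Evidence on the size of the slowing is sparse, so measure it here.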